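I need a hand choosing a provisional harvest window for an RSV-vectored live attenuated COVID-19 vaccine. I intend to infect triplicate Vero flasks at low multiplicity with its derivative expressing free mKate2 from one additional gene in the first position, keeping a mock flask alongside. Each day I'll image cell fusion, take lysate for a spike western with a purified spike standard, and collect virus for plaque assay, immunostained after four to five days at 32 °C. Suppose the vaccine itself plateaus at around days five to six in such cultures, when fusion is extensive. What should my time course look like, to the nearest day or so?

The main question is whether the reporter virus keeps the same schedule as the vaccine. RSV transcribes its genes sequentially from the 3′ end, so an extra gene in the first position can modestly reduce transcription of those downstream. However, mKate2 adds under a kilobase, is expressed as a free protein, and leaves the entry and fusion machinery unchanged. RSV generally tolerates such inserts well, and Vero cells lack the type I interferon production that might magnify a small reduction in NS1 and NS2. Moving a five-day plateau by two days would require roughly a 30 percent slower growth rate. A slightly lower titre or a lag of less than a day is much more likely.

The readouts could also mislead if treated as interchangeable. Spike and fluorescent protein can persist in deteriorating syncytia while infectivity decays, so the strongest western band need not mark the best harvest. This matters mainly after the plateau, and daily plaque titres address it. The four to five days of plaque development delay the result but do not alter the harvest day to which it belongs.

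With the same temperature, multiplicity and collection method as the vaccine cultures, the expected course is scattered red cells and small foci on days one to two, followed by expanding syncytia and steeply rising spike and titre on days three to four. Fusion should be extensive and titre should plateau at about days five to six, with detachment and level or falling titres from around day seven. The mock should show no red syncytia, spike or plaques. Days five to six are therefore a sound provisional harvest window, with sampling continued through day seven or eight to bracket the plateau.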